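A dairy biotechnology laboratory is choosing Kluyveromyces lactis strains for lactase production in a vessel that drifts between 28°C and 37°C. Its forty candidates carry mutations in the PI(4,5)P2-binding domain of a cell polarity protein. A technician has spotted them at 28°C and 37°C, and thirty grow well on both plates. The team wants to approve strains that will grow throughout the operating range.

1. Can the thirty be approved now?

No. Growth can dip and then recover as temperature climbs. Some Saccharomyces lipid-pocket mutants fail at 35°C but grow at 37°C, possibly because heat supplies extra PI(4,5)P2.

2. What should the initial screen include?

Before shortlisting, spot all forty beside their parent at verified temperatures of 28, 30, 33, 35, and 37°C. Repeat any dip, and judge each strain by its worst plate.

3. Could 35°C simply replace 37°C?

No. The evidence is sparse and comes from another species, so this yeast needs testing at both.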